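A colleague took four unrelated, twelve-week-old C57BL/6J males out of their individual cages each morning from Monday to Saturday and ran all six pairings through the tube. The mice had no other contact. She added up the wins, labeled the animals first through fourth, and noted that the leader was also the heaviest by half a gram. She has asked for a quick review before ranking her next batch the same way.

These labels are premature. Random wins also yield a leaderboard, and isolated strangers tend to keep reversing outcomes throughout a week of tube contests. She should first establish relationships by having every male host each of the others for 30 to 60 minutes, making twelve home-cage encounters. Expect those who do the larger share of fleeing, avoiding, curling up and fending to rank lower. Attacks and that half gram are poor guides. She should then retest for at least a week. Experience across labs is mixed, so she needs to check for above-chance stability and four identical rankings in succession.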